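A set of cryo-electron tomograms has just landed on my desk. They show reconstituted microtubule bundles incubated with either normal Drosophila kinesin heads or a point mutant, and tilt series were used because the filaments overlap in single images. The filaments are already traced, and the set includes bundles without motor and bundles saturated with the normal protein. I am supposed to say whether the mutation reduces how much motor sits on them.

Most people would straighten each filament, Fourier transform it and compare the 80 Å reflections. But a tomogram obeys the same physics as a projection: heads straying from their lattice positions contribute less to that reflection. Around 15 Å of root-mean-square axial wander costs roughly three quarters of the intensity without a single head leaving.

I will instead average subtomograms aligned on the wall, taking them however bare they appear. The groups must match in protofilament number, defocus and missing-wedge orientation, and I must mask neighbouring filaments consistently. After collapsing each average along its axis and normalizing to tubulin, I will total the density, M, in a generous outer shell. Relative coverage is then (M − M_bare)/(M_saturated − M_bare).

A well-filled shell with a faint reflection will mean that the mutant binds in a disordered way. This estimate is unproven, so I will see how closely saturated replicates agree. Since the most mobile heads might go unseen, I will also pellet the mutant with and without microtubules in the same buffer and nucleotide before claiming reduced binding.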